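A glance at a three-hour yield would have me dismiss copper mesh as a catalyst for joining bulky azides and alkynes in a ball mill. Yet with ascorbate added, possibly to activate the copper, product keeps accumulating for hours more.

I'd misjudge blood-brain barrier cultures from mouse stem cells too. They leak at two days, when many human versions are tightest, but seal in about a week, for unknown reasons. Both verdicts mistake an unfinished process for its limit.

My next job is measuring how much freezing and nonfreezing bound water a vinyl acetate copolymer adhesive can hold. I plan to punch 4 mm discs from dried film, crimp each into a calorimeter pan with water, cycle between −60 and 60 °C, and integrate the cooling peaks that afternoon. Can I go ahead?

I too would be reading a capacity off an early time point, which shortchanges anything slow. Water uptake corresponds to the climbing yield or the tightening cell layer, so my adhesive could look less absorbent than it is. Unlike the chemist, I have no catalyst to activate, only time to add.

In dried acrylic latex, this shortcut can miss the freezing bound water peak and understate total bound water by about 15–50%, probably through incomplete penetration. I can only suspect the same of my polymer. I'll immerse weighed discs in excess deionized water for a week before loading, follow spare discs on the balance daily, and compare with discs wetted in the pan. If soaking gives more bound water or an extra cold peak, I'll drop the shortcut.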